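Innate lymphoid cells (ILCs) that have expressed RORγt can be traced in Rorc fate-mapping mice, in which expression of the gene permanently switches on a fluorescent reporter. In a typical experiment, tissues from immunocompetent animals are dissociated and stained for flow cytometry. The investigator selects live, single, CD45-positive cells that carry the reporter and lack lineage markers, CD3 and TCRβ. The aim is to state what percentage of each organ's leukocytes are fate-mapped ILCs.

Before calling this population ILCs, exclude CD5-positive cells. The far more numerous αβ T cells also carry the reporter, and those that downregulate CD3 and their receptor can make up roughly 40–80% of the gate. They retain CD5, so stain it, preferably in a separate channel, and set the boundary with a fluorescence-minus-one control and the sample's own T cells. Multiply the apparent frequency by (1 − f), where f is the gate's CD5-positive fraction. Because the range rests on limited evidence, measure f in every animal and tissue.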